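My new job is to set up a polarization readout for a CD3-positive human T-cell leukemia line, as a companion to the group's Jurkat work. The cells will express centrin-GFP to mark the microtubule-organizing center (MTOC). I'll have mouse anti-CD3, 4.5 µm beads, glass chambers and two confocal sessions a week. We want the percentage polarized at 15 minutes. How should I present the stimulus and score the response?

Picking the MTOC out of a tangle of microtubules is the standard headache, but centrin-GFP spares me that. My instinct is to measure from that dot to a bead. Yet that would put the origin of my ruler on something smaller than the cell and attached to nothing else. If a specimen can drag the origin inward, things in its interior will look as though they have approached it.

Jurkat cells can efficiently engulf these beads once they carry anti-CD3, and primary T cells can engulf beads too. For this line I have only a suspicion. If it behaves similarly, I could count enclosed beads near the MTOC as synapses and overstate the response.

Any Jurkat comparison therefore belongs on flat glass, and the new line gets beads only after a pilot. I'll fix at 15 minutes and apply fluorescent anti-mouse IgG before any detergent, so enclosed beads should stay unlabeled. Phalloidin z-stacks should reveal the deeply wrapped ones. If uptake is rare, I'll report its frequency and score confirmed external beads only.

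If it is common, I won't trust the leftover cells to represent the culture. I'll coat chambers with 25 µg/ml anti-mouse IgG, plate cells preloaded with 1 µg/ml anti-CD3, and score at least 70 per condition for an MTOC that is both centered and at the glass.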